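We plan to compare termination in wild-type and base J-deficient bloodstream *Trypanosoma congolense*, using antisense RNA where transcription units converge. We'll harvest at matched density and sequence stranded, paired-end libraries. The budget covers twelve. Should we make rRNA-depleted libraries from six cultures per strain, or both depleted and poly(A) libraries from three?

Best answer: Mistaking the neighbouring unit's mRNA for antisense is the usual fear, but stranded libraries take care of that.

My concern is that one count would merge several kinds of RNA, and whatever stays constant in a total muffles whatever responds. A plant resistance gene can nearly abolish yellowing, yet look feeble on a combined disease score because the leaves still curl.

Here, steady background antisense could be the curling, making faulty termination look normal. In bloodstream *T. brucei*, depletion recovers 10–100 times more baseline antisense, which is probably why it misses the local peaks that poly(A) selection reveals after J loss. Yet depletion detects the broad rise after loss of histone H4v, which poly(A) selection barely registers.

For your species this is a suspicion, and your second design tests it. Split each RNA between both preparations, calculate mutant over wild type within each, and look for peaks at unit ends separately from rises across units.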